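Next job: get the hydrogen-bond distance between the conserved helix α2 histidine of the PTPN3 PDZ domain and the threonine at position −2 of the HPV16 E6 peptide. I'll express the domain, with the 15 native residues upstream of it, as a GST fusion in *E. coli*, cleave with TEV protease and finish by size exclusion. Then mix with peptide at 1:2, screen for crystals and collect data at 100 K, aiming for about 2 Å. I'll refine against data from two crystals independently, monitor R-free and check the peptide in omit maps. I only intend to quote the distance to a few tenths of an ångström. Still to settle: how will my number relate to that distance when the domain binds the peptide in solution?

Could the 15 upstream residues distort the site? They would have to enter the groove or displace α2. They are native sequence, and PDZ termini lie away from the groove, so this is unlikely, especially with peptide seated normally in the omit maps.

Hydrogen-bond geometry tightly constrains the histidine Nε2 to threonine Oγ1 separation, typically to 2.7–2.9 Å. Cooling and crystal packing should change it by about 0.1 Å or less. Coordinate error for ordered atoms at 2 Å is roughly 0.1–0.2 Å, and the second crystal checks reproducibility. Both effects fit within my tolerance.

The crystal value should match the average bound-state distance in solution to a few tenths of an ångström.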